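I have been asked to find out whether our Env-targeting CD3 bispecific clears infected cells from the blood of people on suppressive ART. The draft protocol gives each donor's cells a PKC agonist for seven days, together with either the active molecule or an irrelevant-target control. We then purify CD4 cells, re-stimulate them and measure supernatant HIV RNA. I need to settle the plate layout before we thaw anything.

The agonist alone can lower the second response in some donors, possibly hiding killing even against a matched control. So every donor also needs vehicle (V) and agonist-only (A) replicates, re-stimulated identically. Before looking at active wells, I will flag donors whose A/V drop exceeds replicate variation. Then I will calculate percentage reduction as 100 × (1 − active/control) from medians, reporting everyone together and by flag. A flagged donor's null result is inconclusive. I will budget for about half being flagged, though the evidence is thin and my own ratios must check that.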